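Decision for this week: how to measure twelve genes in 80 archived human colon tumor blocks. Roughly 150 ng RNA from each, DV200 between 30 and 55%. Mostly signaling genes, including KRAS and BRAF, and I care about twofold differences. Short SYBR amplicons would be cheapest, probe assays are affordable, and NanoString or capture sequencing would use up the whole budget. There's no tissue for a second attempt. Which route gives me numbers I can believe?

I'd use hydrolysis probe RT-qPCR with targeted preamplification. At your DV200, short amplicons should resolve twofold differences between groups, and probes add specificity at low input. Choose exon junction assays of about 60 to 90 bases, and check them against the genome for pseudogenes such as KRASP1 and BRAFP1, which even probes can detect. Processed pseudogenes retain exon junctions, and any RNA they make escapes DNase and no-RT controls, so where one matches, choose primers whose 3' ends sit on differences.

Measure the RNA fluorometrically, make sure it is DNase treated, and reverse transcribe about 50 ng with random primers, keeping the rest in reserve. Preamplify for 10 to 14 cycles with the pooled assays, dilute as the kit directs, and run triplicates with a shared calibrator on every plate. Normalize to three or four reference genes confirmed stable in your samples, with PUM1, IPO8, TBP and POLR2A as reasonable candidates. Balance groups across batches, and check whether results track block age or DV200.

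First, pilot on expendable FFPE RNA of similar quality. Look for 90 to 110% efficiency, clean no-RT controls, and normalized Cts that agree within about half a cycle with and without preamplification. Record tumor content too, since stroma alone can produce a twofold difference.

If the pilot fails, spend the budget on NanoString, which tolerates fragmentation well but could take all your RNA. SYBR saves too little to justify the risk, and capture sequencing is worthwhile only if you also want mutations or many more genes.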